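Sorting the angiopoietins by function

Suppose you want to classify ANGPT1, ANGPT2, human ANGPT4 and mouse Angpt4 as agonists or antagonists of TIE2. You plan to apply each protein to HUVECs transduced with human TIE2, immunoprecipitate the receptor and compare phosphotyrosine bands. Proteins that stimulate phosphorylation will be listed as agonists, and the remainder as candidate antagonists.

A table drawn straight from that blot could put mouse Angpt4 in the wrong column. Its band is relatively weak, yet in the same cells it increases TIE2 phosphorylation where neighbouring cells meet. A small active pool may be diluted by the rest of the receptor, though antibody differences could also account for the discrepancy.

Examine any weak ligand by microscopy before classifying it. Expose confluent monolayers to 500 ng/ml for one hour, with untreated and ANGPT1 cultures alongside, and label total and phospho-Tyr992 TIE2. On confocal images from repeat experiments, trace a few hundred junctions per condition in randomly chosen cells. Divide phosphorylated by total signal and compare with the untreated value. Angpt4's behaviour has not been shown to apply to ANGPT2, which needs its own measurement.

A ligand negative in both assays, with ANGPT1 working, should next be tested for lumen enlargement in spheroids. Calling it an antagonist also requires showing that it inhibits an agonist. List as an agonist in this system any protein that gives a clear band or raises the junctional ratio.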